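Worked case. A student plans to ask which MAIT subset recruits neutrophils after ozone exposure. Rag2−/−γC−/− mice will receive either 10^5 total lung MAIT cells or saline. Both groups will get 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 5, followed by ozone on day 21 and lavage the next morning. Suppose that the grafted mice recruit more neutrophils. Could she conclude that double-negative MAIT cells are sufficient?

A direct action of the antibodies on neutrophils would not by itself explain the difference, because both groups receive them.

Consider, though, how the responsible cells are being identified. Their identity is inferred from a treatment given weeks earlier, with a period of expansion in between. Such an inference is insecure, since directing an antibody at a marker does not guarantee that the resulting population will lack cells bearing it.

The student is treating two early injections as proof that only double-negative cells are present on day 21. She would therefore assign to one subset an effect that might come from either of the others, or require them together.

In fact, this regimen does not produce a double-negative graft. It removes conventional T cells, but lung MAIT frequency is only slightly affected, and CD4+, CD8+ and double-negative cells are all found in about their wild-type proportions. Regrowth, low sensitivity to depletion and altered coreceptor expression are all untested explanations. Provided that she confirms the absence of tetramer-negative T cells, she can attribute the extra recruitment to MAIT cells as a whole.

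She should retain the injections as a cleanup and count all three subsets in the lungs at harvest. To test the narrower claim, she should transfer sorted double-negative MAIT cells, apply the same cleanup, and check that they are still double-negative at the time of exposure.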